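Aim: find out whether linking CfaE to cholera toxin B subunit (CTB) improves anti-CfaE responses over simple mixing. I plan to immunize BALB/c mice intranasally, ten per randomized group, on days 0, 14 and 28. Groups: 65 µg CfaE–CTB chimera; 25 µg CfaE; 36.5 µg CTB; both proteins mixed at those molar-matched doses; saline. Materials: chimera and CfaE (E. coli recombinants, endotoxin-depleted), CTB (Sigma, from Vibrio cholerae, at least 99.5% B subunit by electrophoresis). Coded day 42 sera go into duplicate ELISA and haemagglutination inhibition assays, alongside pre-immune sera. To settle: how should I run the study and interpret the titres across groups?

The CTB comes from Vibrio cholerae, so 99.5% purity leaves room for roughly 0.18 µg of whole toxin per dose. That is enough to act as a nasal adjuvant, especially alongside excess CTB, and the recombinant chimera contains none. Any contamination would boost the mixture, hiding a benefit of linkage or making mixing look better.

I should use endotoxin-depleted recombinant CTB in both free-CTB groups, confirm comparable GM1 binding, and keep the schedule. The main comparison is chimera against mixture on log titres, with haemagglutination inhibition showing function. Higher chimera titres would then support linkage. With the present CTB, equal or lower titres would not show that linkage is ineffective.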